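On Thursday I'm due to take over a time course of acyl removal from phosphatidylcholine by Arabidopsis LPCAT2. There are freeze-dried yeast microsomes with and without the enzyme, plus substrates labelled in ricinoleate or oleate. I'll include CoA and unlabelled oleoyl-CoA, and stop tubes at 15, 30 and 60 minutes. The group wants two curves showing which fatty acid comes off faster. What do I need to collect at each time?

Saving just the aqueous acyl-CoA would be the usual choice, and it would leave my ricinoleate curve misleadingly flat. This enzyme prefers ricinoleate in reverse, but in yeast microsomes almost all that it releases appears as free acid, regardless of the added oleoyl-CoA.

Every time point therefore needs two vials. The chloroform goes onto a thin-layer plate for counting free acids. The aqueous phase and protein get washed and saponified for counting the acyl-CoA fatty acids. I'll plot acyl-CoA plus free acid for each group, less the matching enzyme-free total.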